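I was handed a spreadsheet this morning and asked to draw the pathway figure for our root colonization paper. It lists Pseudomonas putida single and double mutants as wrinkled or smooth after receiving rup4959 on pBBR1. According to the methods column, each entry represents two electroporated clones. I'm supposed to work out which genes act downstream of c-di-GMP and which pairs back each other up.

Every arrow I draw assumes the cyclase worked. Yet electroporation reportedly rearranged these plasmids where conjugation didn't, and one falsely smooth double mutant would have me inventing redundancy. That's only one laboratory's observation, so I'll digest plasmids from our smooth clones beside the original.

Then I'll cure those clones without selection and deliver fresh plasmid across the panel by triparental mating, using our E. coli donor and pRK600 helper. Two clones could hide a mixture, so I'll score at least 50 exconjugants each after 48 hours at 30°C. Only persistent smoothness that complementation reverses earns an arrow.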